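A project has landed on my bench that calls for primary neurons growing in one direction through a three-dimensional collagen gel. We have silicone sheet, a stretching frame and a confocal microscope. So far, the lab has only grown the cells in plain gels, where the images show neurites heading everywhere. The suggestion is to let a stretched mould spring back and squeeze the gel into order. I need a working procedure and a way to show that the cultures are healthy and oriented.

The decision that matters most is when the mould springs back. My instinct would be to wait for a solid gel and trust rounded neurons to tolerate the squeeze. However, releasing a 50% stretch at that point can kill most of them by day 3, with little warning at two hours. The same strain applied to partly liquid collagen preserves them. Short fibrils apparently turn in the fluid and guide later assembly, while a connected network buckles and probably stresses the cells.

My procedure will be as follows.

1. I will make a well about 0.35 mm deep in 1 mm PDMS. To make collagen adhere, I will coat it for two hours with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, then rinse and dry it.
2. I will stretch it by 30–40%, perpendicular to the direction I want the neurites to take.
3. I will fill it with ice-cold, neutralized 2.5 mg/ml collagen I carrying 2–4 million cells/ml.
4. After about five minutes at room temperature, I will release it.
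5. Only afterwards will I incubate it for 30 minutes at 37 °C and add medium.

Since temperature, pH, concentration and batch all shift gelation, I will rehearse with labelled collagen and adopt the earliest release that aligns well. Random fibrils will suggest I was too quick, and wrinkles or buckled fibrils that I was too slow. Waiting up to 15 minutes can still align collagen, but may not spare neurons.

Health and orientation need separate checks. On day 3 or later, I will run live/dead staining and a metabolic assay against unstretched controls. At several depths, I will measure fibril and neurite angles θ from the intended direction and average cos(2θ), where zero is no net alignment and one is perfect.

The delayed death is known only qualitatively, for embryonic hippocampal neurons at 50% stretch, and the latest safe release is unknown. My own controls will therefore decide whether a batch is usable.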